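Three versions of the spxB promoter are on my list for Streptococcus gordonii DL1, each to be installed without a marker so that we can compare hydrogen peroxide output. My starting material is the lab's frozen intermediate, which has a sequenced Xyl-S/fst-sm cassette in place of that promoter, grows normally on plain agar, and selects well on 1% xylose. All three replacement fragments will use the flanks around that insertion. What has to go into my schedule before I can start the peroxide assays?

Seeing S. gordonii and this cassette together raises a question for me. Versions that behave alike in S. mutans can be a thousandfold apart in DL1, where XylR(A7T) selects at spxB and XylR(A7S) essentially does not. Even A7T can fail at a particular site, as it does at galK in S. sanguinis SK36. That is why a new strain or locus calls for plating several independent clones with and without xylose before any replacement.

Am I moving anything, though? I am starting from a frozen clone that already selects well. Its cassette, host and insertion site will be the same for all three edits, and only the incoming DNA will differ. There is no new combination to test, so the schedule needs only the usual work.

First, I will streak the frozen stock on the cassette's antibiotic, without xylose, and start a culture from it.

Second, I will assemble the three promoter fragments with their flanks and confirm their sequences.

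Third, I will make the cells competent and divide them into four tubes, one for each fragment and one without DNA. After transformation, I will let them grow out without xylose.

Fourth, I will spread dilutions on agar containing 1% (wt/vol) xylose. The tube without DNA is my routine background control.

Fifth, I will purify several colonies from each transformation and patch them on the antibiotic. Those that have lost resistance go on to PCR across the site and sequencing, which will tell me that each carries the intended promoter.

Last, I will freeze the confirmed strains and assay them beside wild-type DL1 under the same aeration and growth conditions.

I do not need to set aside time for another allele comparison. I will streak the intermediate today and run the three transformations together.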